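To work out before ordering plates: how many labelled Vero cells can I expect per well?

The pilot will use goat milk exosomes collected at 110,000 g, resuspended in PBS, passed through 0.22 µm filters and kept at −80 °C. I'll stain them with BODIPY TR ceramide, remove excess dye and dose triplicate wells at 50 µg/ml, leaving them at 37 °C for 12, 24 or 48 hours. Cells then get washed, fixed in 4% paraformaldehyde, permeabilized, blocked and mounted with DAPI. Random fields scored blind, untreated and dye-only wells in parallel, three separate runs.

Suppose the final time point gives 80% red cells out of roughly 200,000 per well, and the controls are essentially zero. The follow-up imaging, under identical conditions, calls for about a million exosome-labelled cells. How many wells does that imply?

The starting calculation is 200,000 × 0.80, or 160,000 labelled cells per well. If the follow-up went wrong despite clean controls, the cause would have to be something that untreated and dye-only wells cannot reveal.

One candidate is the identity of the dye carrier. Milk pellets can contain casein and other lipid-bearing material that passes a 0.22 µm filter, and ceramide dye can move from labelled particles into cell membranes. A dye-only control excludes leftover free dye and dye aggregates, but it contains no such carriers. Some signal by these routes is plausible, so red fluorescence does not prove that a cell holds intact exosomes. That matters for a claim about uptake mechanism or cargo delivery. It does not alter how many cells this preparation labels, which is the quantity being scaled up.

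Another candidate is loss during processing, since washing can remove cells and detergent can extract lipid dye. However, the 80% is scored after those steps, and the follow-up repeats them, so dye loss is already included. Provided that 200,000 describes the cells remaining at imaging, cell loss is included too. Seven wells would fall short only if the yield dropped by more than about 11%.

The requirement is therefore 1,000,000 ÷ 160,000 = 6.25, rounded up to seven wells at 48 hours, giving roughly 1.1 million labelled cells. An eighth would be a sensible spare, with control wells ordered in addition.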